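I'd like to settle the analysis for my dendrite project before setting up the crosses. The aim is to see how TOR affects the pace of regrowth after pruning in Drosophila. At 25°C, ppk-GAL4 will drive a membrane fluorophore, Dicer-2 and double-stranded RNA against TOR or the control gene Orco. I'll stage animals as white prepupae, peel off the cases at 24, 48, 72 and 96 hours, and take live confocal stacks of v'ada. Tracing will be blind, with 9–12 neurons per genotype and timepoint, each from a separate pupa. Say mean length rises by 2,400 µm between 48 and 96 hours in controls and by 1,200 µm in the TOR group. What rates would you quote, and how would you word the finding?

Let's put the arithmetic up first. Over 48 hours, controls add 2,400 µm, or 50 µm per hour, and the TOR group adds 1,200 µm, or 25 µm per hour. Each pupa contributes once, so these are slopes between group means. They measure extension minus retraction, summed over the whole arbor.

We should ask whether that window could mislead us. Growth needn't be linear, and a late start or early plateau could give a smaller gain with the same peak speed. That would alter the explanation, but the average over the stated interval would stand, and our 72-hour samples let us see where the gap opens. The 24-hour images will show whether pruning finished in both groups. A delay of the whole pupa is unlikely, because ppk-GAL4 restricts knockdown to a small set of cells.

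We should also consider whether the double-stranded RNA silences something besides TOR, particularly with Dicer-2 boosting it. The Orco control accounts for engaging the RNAi machinery, but not for sequence-specific effects. To overturn our reading, an unintended target would have to account for most of a twofold difference. That is possible, but much less likely than the intended effect, since TOR is a central driver of protein synthesis and cell growth. A second, non-overlapping hairpin would secure the attribution without changing the analysis.

So we quote 50 and 25 µm per hour, with confidence intervals, and test their difference using the genotype-by-time contrast between 48 and 96 hours. Provided that contrast supports it, we write: "TOR RNAi halved the mean net rate of v'ada dendrite regrowth between 48 and 96 hours after puparium formation, from 50 to 25 µm per hour relative to Orco RNAi controls." We show all four timepoints alongside, and avoid calling these values the speeds of individual tips.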